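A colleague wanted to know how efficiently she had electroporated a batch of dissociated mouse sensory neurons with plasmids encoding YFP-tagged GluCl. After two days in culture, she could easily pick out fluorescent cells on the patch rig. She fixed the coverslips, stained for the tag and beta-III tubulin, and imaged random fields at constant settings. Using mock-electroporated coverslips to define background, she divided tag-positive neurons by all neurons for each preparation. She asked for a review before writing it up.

Her analysis is appropriate. The construct does give a reviewer reason to pause, because tagged GluCl can be very hard to score in ganglion sections after intrathecal AAV delivery. Each neuron may hold too little protein to rise clearly above background, even with an antibody. Such tissue is better counted by amplified in situ hybridisation for the tag's transcript, with a negative-control probe defining the threshold.

Her neurons, however, received plasmid and were grown in culture, and their fluorescence was obvious while they were still alive. The shortage of signal that undermines the tissue counts is absent, so an RNA assay would add work without solving any problem.

She should keep her procedure: identify neurons by tubulin, apply the same background cutoff to every field, and calculate 100 × positive neurons ÷ neurons scored. Independent preparations are the replicates. The write-up should call this the percentage of cultured neurons with detectable tag. Whether the channels work is a question for her recordings, and any later move into injected animals will need its own check of detection.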